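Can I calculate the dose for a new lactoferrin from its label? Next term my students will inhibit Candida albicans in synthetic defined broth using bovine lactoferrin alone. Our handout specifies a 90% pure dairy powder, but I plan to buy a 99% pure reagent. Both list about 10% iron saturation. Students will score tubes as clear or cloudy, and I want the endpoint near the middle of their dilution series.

No, you need to measure it. Your purity correction would shift the dose by about a tenth, while a highly pure reagent can be around eightfold weaker than dairy powder. That could leave every tube cloudy. The difference can outlast identical iron depletion, and its cause is unknown. It has been shown for only a few products, so yours may be fine.

Before term, find the minimum inhibitory concentration of old and new material together, in replicate, with the class strain and broth. If both endpoints are readable and match within your usual scatter, add the new lot number to the handout.

If they plainly disagree, prepare each product three ways: unchanged, iron-depleted and iron-loaded. Check protein again after dialysis, have iron measured by ICP-MS, and run all six at once. A weak product that catches up after depletion points to iron. One that lags at equally low saturation points to some other product difference, so don't count on stripping iron to rescue it.

Centre the students' series on the measured endpoint of the lot they will actually use.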